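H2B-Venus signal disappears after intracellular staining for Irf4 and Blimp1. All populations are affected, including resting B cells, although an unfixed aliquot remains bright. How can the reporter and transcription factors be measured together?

Add a short formaldehyde fixation before the transcription factor fix/perm step. Loss in every population, with a bright unfixed aliquot, points to the processing. Foxp3-type buffers often destroy fluorescent protein signal, and because H2B-Venus is anchored in chromatin, much of the protein is probably still there but no longer fluorescing.

Stain with fixable viability dye and surface antibodies, wash, and fix in 2% methanol-free formaldehyde in PBS for 15 minutes at room temperature. Wash twice, then use your usual fix/perm for 30 minutes. Block with 2% rat serum and stain for Irf4 and Blimp1 in perm buffer for 45 to 60 minutes at room temperature. Wash twice and acquire the same day.

Prefixation can weaken transcription factor staining, so first compare 0.5%, 1% and 2% on spare cells. Day 3 or 4 LPS cultures work well, with plasmablasts as the positive control and resting B cells as the Blimp1-negative reference. Judge Venus preservation on resting follicular cells, since plasmablasts and marginal zone cells are often dim for Notch H2B-Venus even unfixed. Choose the mildest condition that preserves Venus, judging the cost by Blimp1, which is usually the weaker stain and deserves your brightest fluorophore. Running an aliquot after each step will show where any remaining loss occurs.

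If Venus is still too dim, add an Alexa Fluor 488 anti-GFP antibody to the intracellular mix. Most polyclonal GFP antibodies recognize Venus, so this restores signal in the same channel. Titrate it against identically processed reporter-negative cells, and fix your compensation controls the same way too. If Blimp1 is what suffers, try staining overnight at 4°C. You can also replace the kit with formaldehyde followed by 0.1% Triton X-100 or ice-cold methanol for about 10 minutes, but avoid methanol on unfixed cells or after staining with PE, APC or PerCP conjugates.

Should no condition preserve all three signals, sort live cells into Venus-high, intermediate and negative fractions, then fix and stain each separately. You lose the cell-by-cell pairing, but still learn how Irf4 and Blimp1 vary with reporter level.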